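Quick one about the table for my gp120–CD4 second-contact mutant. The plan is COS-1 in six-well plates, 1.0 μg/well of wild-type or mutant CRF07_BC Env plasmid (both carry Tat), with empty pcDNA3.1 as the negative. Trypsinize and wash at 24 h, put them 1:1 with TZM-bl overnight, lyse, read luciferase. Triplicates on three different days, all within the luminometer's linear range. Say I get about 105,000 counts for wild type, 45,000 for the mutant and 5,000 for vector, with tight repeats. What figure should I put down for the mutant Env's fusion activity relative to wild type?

The vector wells give 5,000 counts with no Env present, so that background has to come off both readings before you take the ratio. That gives (45,000 − 5,000)/(105,000 − 5,000), or 40%, where the raw counts would give about 43%.

Could the mutant simply make less Env? That would matter if you were claiming a defect per Env molecule, or attributing the loss specifically to CD4 contact. Your table reports how much fusion each construct produces from the same amount of DNA, and that figure is the same whichever step the substitutions affect. Both plasmids supply Tat, both sets of cells get the same trypsin treatment and overnight recovery, and the readings are linear and repeatable, so the comparison is fair.

Put down **40% of wild type**, a 60% reduction, under the heading "relative cell–cell fusion activity", with a footnote saying that it is background-subtracted and measured at equal plasmid input. Normalize each day to its own wild-type and vector wells, then report the mean and SD of the three daily percentages.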